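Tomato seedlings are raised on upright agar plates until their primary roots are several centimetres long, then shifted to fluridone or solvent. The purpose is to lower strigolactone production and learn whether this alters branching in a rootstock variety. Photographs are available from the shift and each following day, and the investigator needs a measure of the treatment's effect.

The usual measure, total laterals divided by primary root length, pools tissue with two different histories and divides by something the drug also changes.

Let A be the lateral count on root present at the shift, and B the count on root made later. With corresponding lengths a and b, density is (A + B)/(a + b).

In Arabidopsis, fluridone raises A, apparently because root auxin climbs temporarily during the first day. It lowers B and b as carotenoid deficiency develops. Writing Δ for treated minus control, the change in total number is ΔA + ΔB, which can be zero even when both terms are large. Density can rise merely because b shrinks, yet dismissing the rise discards any real ΔA. Scoring only new growth omits A altogether. Thus ΔA and ΔB must be estimated separately, which gives the procedure.

1. Mark the tip at transfer, or recover its position from the first photograph.
2. Record A, B, a and b daily, counting emerged laterals.
3. Compare each with its solvent value, initially at three to four days. A positive ΔA involves no division and cannot be a denominator artefact. Stage primordia to tell added initiation from accelerated emergence.
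4. Report overall density as (A + B)/d, where d runs from the root–shoot junction to the youngest emerged lateral.

Neither difference identifies a hormone, because the drug blocks the supply of many carotenoid products. Add back GR24 and ABA, treat available mutants, and assay auxin in roots alone within 24 hours. Confirm the target with another phytoene desaturase inhibitor. Retinal at about 20 µM is also worth testing, with elongation rescue read by day two, although its depletion is unproven.

The arithmetic holds for tomato, but the directions, doses and timing are borrowed from Arabidopsis. Use the daily series and a small dose range to check them.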